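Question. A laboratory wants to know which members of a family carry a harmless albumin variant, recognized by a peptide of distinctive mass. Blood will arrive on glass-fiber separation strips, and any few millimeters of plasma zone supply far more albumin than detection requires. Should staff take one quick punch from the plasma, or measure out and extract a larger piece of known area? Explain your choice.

Model answer. Freehand punches sample different places, and a moving sampling point can turn local variation into apparent differences between specimens. A shortened DNA replication origin, for instance, can look stronger merely because the measured site now sits nearer its key motifs.

Such errors matter when the conclusion rests on signal size. On these strips, the first 5 mm beyond the red cells can give almost double the protein per area, so quantitative work discards it, takes 5 to 20 mm and normalizes to total protein.

This question rests on identity. Position may alter a peak's height, but cannot alter the peptide's mass, and signal is ample everywhere. Staff should take the quick punch, digest it as usual and score the variant as present or absent.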